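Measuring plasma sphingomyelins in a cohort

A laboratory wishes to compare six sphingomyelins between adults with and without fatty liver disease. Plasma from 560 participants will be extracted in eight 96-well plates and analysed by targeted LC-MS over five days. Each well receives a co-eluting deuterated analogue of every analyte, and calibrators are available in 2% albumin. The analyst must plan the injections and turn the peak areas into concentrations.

Run a full calibration series with every plate, and quantify each sample against the curve closest to it in injection time. One opening curve is unsafe because the ratio of a lipid to its own deuterated analogue can drift, particularly among sphingolipids. If the slope climbs by a fifth, later results read about a fifth too high. Averaging the curves preserves that trend.

1. Randomise participants across the run, space the series evenly, and spread six pooled quality controls (QCs) through each plate.
2. Fit each series as R = a + bC, weighted 1/C, where R is area ratio and C is concentration.
3. For discovery work, accept curves with r² above 0.99 and at least six standards within 25% of nominal.
4. Calculate C = (R − a)/b for samples and QCs from the nearest accepted curve.
5. Plot slopes and QCs against time. Corrected QCs should show no trend or steps, with a coefficient of variation within 25%.

The benefit varies between lipids and is not widely documented, so compare your QC precision under single-curve and nearest-curve calibration.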